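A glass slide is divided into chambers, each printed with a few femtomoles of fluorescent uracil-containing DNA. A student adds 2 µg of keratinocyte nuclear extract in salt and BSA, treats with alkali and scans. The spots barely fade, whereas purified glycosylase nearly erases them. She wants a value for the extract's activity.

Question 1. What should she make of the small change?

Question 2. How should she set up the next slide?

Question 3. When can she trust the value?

Answer 1. The usual response is to assume too little enzyme and add extract, but that can suppress cleavage further. Other nuclear proteins are probably covering the scarce DNA.

Answer 2. She should divert them with herring sperm DNA in every sample and standard, starting at 1 µg/ml. Slides may differ from microplates, so she should titrate at her highest extract load, keeping the lowest concentration that maximizes cleavage without affecting standards.

Answer 3. She can trust it when calibrated activity rises in proportion to extract and lesion-free spots stay intact.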